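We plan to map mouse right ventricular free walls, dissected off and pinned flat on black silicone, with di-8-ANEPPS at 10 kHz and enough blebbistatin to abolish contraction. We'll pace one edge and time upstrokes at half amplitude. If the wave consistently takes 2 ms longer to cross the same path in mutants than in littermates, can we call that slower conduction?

Most people would ask about motion artifact, but your tissue won't be contracting.

A subtler question is whether light credited to a thin wall all comes from it, since measurements readily count adjacent material as part of their target. Pigment clinging to a purified photosynthetic complex, for example, shows up in its spectrum as though built in.

In intact mouse hearts paced from the left ventricle, right ventricular upstrokes often have a slow second phase, probably from the septum underneath. This puts half-amplitude times about 2 ms late, just the size of your effect, and calls for inspecting the upstrokes and retiming by derivative.

But that requires a second layer of active tissue in the light path, and beneath your wall there is only silicone. Keep your half-amplitude timing, divide path length by travel time, and compare genotypes across animals. A consistent difference would support slower conduction along that path.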